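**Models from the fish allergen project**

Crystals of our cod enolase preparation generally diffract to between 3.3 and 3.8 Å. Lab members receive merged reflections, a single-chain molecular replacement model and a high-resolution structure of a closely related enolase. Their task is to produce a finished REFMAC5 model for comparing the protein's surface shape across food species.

A quick job with riding hydrogens will probably leave R free about half a percentage point too high.

1. Enter MAKE HYDROGEN NO, because hydrogens usually hurt R free at this resolution despite adding no parameters.
2. Leave X-ray weighting automatic, because small fixed weights rarely do better.
3. Run 40 cycles with ProSMART homologue restraints alone to import sound geometry.
4. Follow with 20 jelly-body cycles at sigma 0.01, without homologue restraints, so the data can correct the model.

After software upgrades, compare hydrogens on and off, since the effect may change.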